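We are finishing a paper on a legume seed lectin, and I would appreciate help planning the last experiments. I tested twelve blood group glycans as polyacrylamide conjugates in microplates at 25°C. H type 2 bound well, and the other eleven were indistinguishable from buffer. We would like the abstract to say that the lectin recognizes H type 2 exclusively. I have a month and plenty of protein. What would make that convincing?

Most people would start by staining the eleven coatings with antibodies and adding more lectin. Both are useful, but neither changes how the sugar is displayed, and an unsuitable conjugate can hide a ligand entirely.

Spend the month on a second carrier. Order the twelve on human serum albumin, noting spacers, core sugars and loading. Plate them next to the polyacrylamide versions at about 10 µg/ml, check coating, and run dilution series at 25°C and 4°C. Correct each against its glycan-free carrier.

Follow with glycosyltransferase-transfected and empty-vector cells to see whether natural display supports the pattern. Compete any positives with soluble conjugate from about 400 µg/ml, using an inactive conjugate for comparison.

If another glycan binds reproducibly and specifically under any condition, drop "exclusively" and give that condition. Describe a glycan as having no detectable binding only after both forms fail at both temperatures, with sound controls and no conflict from the cells. Negatives available in just one form remain unresolved. This precaution rests on limited evidence, which does not establish albumin as the better carrier.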